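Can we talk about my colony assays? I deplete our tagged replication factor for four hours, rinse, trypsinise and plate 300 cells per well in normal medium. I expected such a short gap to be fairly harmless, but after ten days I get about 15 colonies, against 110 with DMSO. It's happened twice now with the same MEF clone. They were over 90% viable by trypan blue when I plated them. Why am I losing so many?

My best bet is that the gap is much longer than four hours. Degraders can persist after a rinse, and the protein then has to be remade. Trypan blue only shows that membranes were intact at plating.

The other strong possibility is that four hours really is harmful. Cells replicating without the factor can suffer fork damage, then arrest or die days later. Less likely, freshly depleted cells reattach poorly, or the compound itself is toxic.

To separate these, replate a larger batch exactly as usual and blot for the factor and gamma-H2AX at 0, 3, 6 and 24 hours. If the factor stays low, use the lowest effective dose, wash three times with warm complete medium, and change it again once cells attach. If yours is a super-degron with iberdomide, try about 10 nM first, since after 100 nM or more the protein may rise at three hours and fall again by six despite a second wash. If the factor returns promptly and holds but damage persists, try one- and two-hour pulses, or deplete serum-starved cells and allow recovery before release. Rescue by starvation would point to damage during replication.

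In the same experiment, plate 300 cells, let them attach, then treat and wash in place. Rescue there, with washing matched, implicates replating. Include treated parental MEFs for compound toxicity, and add 1,000-cell wells for reliable counts. Confirm with a second clone before calling it biology.

If you still have the plates, look between the colonies. Large, flat single cells suggest they attached and then arrested.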